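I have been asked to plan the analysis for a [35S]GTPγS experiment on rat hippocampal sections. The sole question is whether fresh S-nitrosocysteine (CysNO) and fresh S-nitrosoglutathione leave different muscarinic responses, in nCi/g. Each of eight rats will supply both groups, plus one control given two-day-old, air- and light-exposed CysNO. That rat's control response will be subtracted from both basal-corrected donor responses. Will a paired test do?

The baseline makes me pause, since it is a chemical treatment with no untouched tissue behind it. An active baseline distorts any effect measured from it. Aged CysNO is certainly not a safe blank: it nearly abolishes receptor responses in rat sections, probably through decomposition products, and would make either donor's enhancement look too large.

To mislead me, though, the control value must survive into the quantity I test. Within each rat I calculate (first donor − control) − (second donor − control), and the control cancels exactly, along with its noise. However suppressed those sections are, my answer is unchanged.

I will go ahead with the paired test on eight within-rat differences, and report the mean difference between the fresh donors with its confidence interval.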